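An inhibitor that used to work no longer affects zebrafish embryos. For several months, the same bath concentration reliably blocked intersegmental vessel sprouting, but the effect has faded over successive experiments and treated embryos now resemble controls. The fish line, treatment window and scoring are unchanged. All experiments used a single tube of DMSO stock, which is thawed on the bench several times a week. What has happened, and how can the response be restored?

The inhibitor has most likely degraded or precipitated through repeated thawing. DMSO absorbs water whenever the tube is opened, which lowers solubility and promotes hydrolysis.

Make a new stock from powder in anhydrous DMSO and store single-use aliquots, protected from light, at -80 °C. Warm each before opening and dilute into medium just before use.

To confirm, compare old stock, new stock and vehicle on one clutch at your usual concentration. If the old tube contains crystals, warming to 37 °C and vortexing may recover some activity, but replace it anyway.

If the new stock also fails, order a fresh lot, remake the embryo medium and check its pH, then run a short dose series alongside a known sprouting inhibitor such as SU5416.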